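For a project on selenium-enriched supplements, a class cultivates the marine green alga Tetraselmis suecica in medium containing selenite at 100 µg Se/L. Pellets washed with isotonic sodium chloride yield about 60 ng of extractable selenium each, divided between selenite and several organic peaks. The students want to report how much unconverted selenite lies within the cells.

**1. Why might the present samples give too high an answer?**

Every 10 µL of leftover medium contributes 1 ng of selenium. Sodium chloride washes dilute that liquid, but selenite attached to the cell exterior can survive them. Once extracted, it is indistinguishable from selenite that was inside.

**2. How should the class treat the next batch?**

They should put phosphate in each wash, as it probably displaces attached selenite. After collecting cells by centrifugation, they resuspend them in chilled 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, then spin for 10 minutes at 3,800 × g and 4 °C. After three such washes, the pellet goes straight into liquid nitrogen.

**3. What would show that it worked?**

The cell extracts must show it, because selenite that stays attached never reaches the rinse. Performance in this alga is uncertain, so they should divide one culture and wash portions once, twice or three times, with or without phosphate. Success means selenite per cell declines to a floor while organic selenium is retained. A decline in both suggests leakage or lost cells. Even the remaining selenite is not proven to be internal.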